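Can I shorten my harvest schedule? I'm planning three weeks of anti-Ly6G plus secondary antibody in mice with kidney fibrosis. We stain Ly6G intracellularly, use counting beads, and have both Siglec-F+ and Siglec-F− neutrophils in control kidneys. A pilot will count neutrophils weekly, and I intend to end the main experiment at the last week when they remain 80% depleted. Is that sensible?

**Best answer:** Most people would worry about injected antibody masking Ly6G, but your intracellular stain covers that.

I'm more concerned about hanging the schedule on an aggregate. Components that escape a treatment can obscure its continuing hold on others. In vessel-lining cells, for instance, DLC1 blocks Rho signalling at the bottom membrane while activity elsewhere keeps whole-cell readings high. If one kidney subset rebounds, your total could announce that depletion has ended while the other remains suppressed, and you would discard useful weeks.

In the mouse nose, this regimen can hold Siglec-F+ neutrophils down for three weeks while Siglec-F− cells respond inconsistently. That is unexplained, and not every lab finds it, so treat it as a possibility to test in kidney. In your pilot, report both subsets against time-matched controls on days 7, 14 and 21, with confidence intervals. Apply the 80% rule to each, then schedule the main experiment around the population or populations you mean to test.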